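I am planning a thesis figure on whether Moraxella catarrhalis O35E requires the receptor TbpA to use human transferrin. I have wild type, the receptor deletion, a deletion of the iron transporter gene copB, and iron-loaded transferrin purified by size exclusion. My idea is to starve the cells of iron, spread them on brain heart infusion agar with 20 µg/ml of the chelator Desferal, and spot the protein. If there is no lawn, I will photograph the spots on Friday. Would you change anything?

Change the Desferal concentration above all. On this agar at 20 µg/ml, O35E lacking TbpA grows like wild type on transferrin without forming a lawn. That growth requires CopB, and your figure would make the receptor look dispensable. At 30–50 µg/ml the receptor mutant's visible growth disappears and wild type grows fully.

1. Pour plates at 30, 40 and 50 µg/ml.
2. Drop the starvation step, which reduces wild-type growth in this strain. Spread each strain separately, using 100 µl of log-phase culture at OD600 0.05.
3. Apply 5 µl of 50 mg/ml transferrin, with a buffer spot nearby. Leave overnight at 37°C in 5% CO2.
4. Retain concentrations where wild type grows only on protein and the receptor mutant fails. Protein lots could shift these limits, so move up if the receptor mutant or background grows and down if wild type fails.

Show the copB deletion at both extremes. It grows weakly at 30 µg/ml but fails at 40–50, so the higher plates alone would make an accessory gene look essential. Build the figure from your lowest and highest accepted concentrations.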